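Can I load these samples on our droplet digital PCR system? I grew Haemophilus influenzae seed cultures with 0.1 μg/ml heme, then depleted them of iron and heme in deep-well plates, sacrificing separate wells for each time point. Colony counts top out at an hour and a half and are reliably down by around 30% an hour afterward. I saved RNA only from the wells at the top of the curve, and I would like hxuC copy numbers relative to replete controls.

Best answer: Fix the seed culture first. Even a modest later loss of viability makes your earlier wells suspect, because heme-starved cells can give erratic RNA yields while counts are still peaking. Droplets count whatever template you supply, so they cannot remove that variation.

Try seeds at about 2 μg/ml heme alongside lower levels, and plate well beyond your harvest. Compare total RNA and hxuC yields among independently seeded cultures, since counts cannot tell you how large the scatter is. Use the least heme that gives sustained viability, consistent yields and clear induction.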